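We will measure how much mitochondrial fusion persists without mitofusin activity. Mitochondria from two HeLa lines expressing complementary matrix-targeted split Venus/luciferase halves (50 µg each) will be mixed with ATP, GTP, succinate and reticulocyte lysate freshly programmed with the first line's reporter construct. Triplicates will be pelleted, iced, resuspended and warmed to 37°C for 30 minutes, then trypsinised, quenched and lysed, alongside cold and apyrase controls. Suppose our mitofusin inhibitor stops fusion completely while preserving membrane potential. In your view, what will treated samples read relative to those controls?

The treated samples should read above both the cold and apyrase controls, even with fusion completely blocked. That excess would look like mitofusin-independent fusion, but it would come from protein import.

The cause is the programmed lysate. Reporter leaking from broken mitochondria would be of little concern, because it has already lost its targeting sequence. Freshly programmed lysate, however, supplies the first reporter half as a precursor with its presequence intact, together with chaperones that keep it importable. ATP, succinate-supported membrane potential and 30 minutes at 37°C are good import conditions. The precursor will enter the second line's mitochondria, meet the complementary half in the matrix and assemble into active reporter. Since the inhibitor preserves membrane potential, this route stays open.

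Trypsin will not remove that signal, because imported reporter is protected just as fusion-derived reporter is. The controls will not account for it either. Cold strongly slows import, and apyrase depletes the ATP that supports it, so both suppress import along with fusion. The size of the excess depends on precursor yield and import efficiency and cannot be predicted from these details, but there is no basis for treating it as negligible when residual signal is the very thing being measured. Untreated samples will contain it too, making a complete inhibitor appear partial.

Replace the programmed lysate with unprogrammed lysate or cytosol from cells lacking the reporter. Both mitochondrial populations already contain their reporter halves, so the assay needs no additional precursor. To confirm the import route, incubate the second line's mitochondria alone with programmed lysate, where trypsin-resistant signal cannot come from fusion between the two lines. An uncoupler would not distinguish the routes, since inner membrane fusion also needs the potential. With the precursor removed, complete inhibition should bring the treated samples down to about the control level.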